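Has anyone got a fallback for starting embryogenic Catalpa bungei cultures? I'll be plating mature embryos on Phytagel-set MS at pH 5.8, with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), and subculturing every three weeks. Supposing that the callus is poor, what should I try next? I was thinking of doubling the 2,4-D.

Best answer: Your fallback stays inside the same borrowed recipe. Adjusting a dose helps when the approach is roughly right, but when a species responds badly to the approach, it just repeats the failure.

With these embryos and so little BA, either halving or doubling your 2,4-D still gives brown callus that dies, so you'd lose another round. Whether the auxin or the low cytokinin is at fault isn't known.

Try MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), in the dark. Expect green callus on around half the explants or more, allowing for genotype, and don't bin it for being compact. Move it to DKW medium (2.0 mg/L BA, 1.0 zeatin, 0.1 NAA) in the light, then return yellow-green pieces to MS (1.5 mg/L BA, 0.2 zeatin, 0.1 NAA), where a minority should become embryogenic.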